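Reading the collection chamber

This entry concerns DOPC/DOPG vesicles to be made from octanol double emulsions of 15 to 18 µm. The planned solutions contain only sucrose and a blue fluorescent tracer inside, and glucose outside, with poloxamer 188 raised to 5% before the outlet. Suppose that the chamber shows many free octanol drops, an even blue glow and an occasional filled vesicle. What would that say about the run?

Oil separates even when the membrane breaks. Free drops, widespread tracer and few vesicles together therefore mean rupture, which can claim nearly a whole glycerol-free batch at 5% poloxamer.

1. Repeat on a small scale at 5% and 0.1% w/v, keeping the addition method constant. Results are inconsistent between labs, so the poloxamer needs testing here.
2. Label the membranes and tally capped and oil-free vesicles separately, because both can retain tracer.
3. If both batches rupture, check osmotic balance and handling, since that pattern points away from poloxamer level.
4. If only 5% ruptures, stop downstream addition. Use salt-free solutions at pH 7.6, with 0.1% poloxamer in 0.5 M glucose outside and 0.02% in 0.5 M sucrose inside.
5. With these, use 25 mg/mL 2:1 DOPG:DOPC, droplets 1.2 times the channel height, and about 30 seconds at 1 mm/s, because it is the complete combination that is known to work.
6. Should caps persist, spinning rescues some samples. Apply 2,000 × g for one minute and count again.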